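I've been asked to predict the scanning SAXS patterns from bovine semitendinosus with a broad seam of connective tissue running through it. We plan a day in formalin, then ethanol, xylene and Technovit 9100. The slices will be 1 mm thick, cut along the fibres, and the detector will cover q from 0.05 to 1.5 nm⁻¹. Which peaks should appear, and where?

Most people would ask whether there is enough material in the beam, but weak signal is a worry for thin sections, and we'll have a full millimetre.

I'm more interested in the fact that my expectations come from native tissue, while the specimen will have been through four treatments. Processing can shrink some structures and erase others without spoiling the general appearance. Certain fly neurons keep their branching after fixation yet lose their finest protrusions, probably because these are poorly stabilised.

My seam could likewise look perfect and lack its fine-scale signal. If the muscle peaks also moved out of their usual windows, I might report a collagen-free seam in ruined muscle.

Which signal goes is something I have to look up. I'd have bet on tough collagen surviving, especially as ethanol alone wipes out the muscle peaks. Neither clue is predictive. In Technovit 9100, collagen peaks can disappear completely, while the muscle (1,0) and (1,1) peaks remain, broadened, at about 1.4 times native q. The mechanism is unknown and the numbers are provisional.

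So I'll predict muscle peaks near 0.25 and 0.43 nm⁻¹, and probably none from collagen. I'll confirm that the pair lies perpendicular to the fibres, with positions in a ratio near √3, and report the spacings as altered by processing. I'll also request an unprocessed piece and one withdrawn after xylene. If both show collagen peaks and the block doesn't, I can assign the loss to embedding.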